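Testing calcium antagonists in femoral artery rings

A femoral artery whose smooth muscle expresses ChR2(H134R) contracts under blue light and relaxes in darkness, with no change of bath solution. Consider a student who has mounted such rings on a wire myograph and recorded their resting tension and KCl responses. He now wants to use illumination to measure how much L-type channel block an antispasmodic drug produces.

His first task is to find light levels at which contraction actually needs those channels. He records plateau tension across graded intensities, repeats the series in saturating nifedipine (1 µM), and works below the brightest level still inhibited by 95% or more. This may leave only about a third of maximal force. Seeking more would conceal the drug's action, because intense light restores nearly all the contraction despite blockade, probably through calcium entering ChR2 directly. Sustained exposure above roughly 0.1 mW/mm² can also raise intracellular pH, which must be checked before working there.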